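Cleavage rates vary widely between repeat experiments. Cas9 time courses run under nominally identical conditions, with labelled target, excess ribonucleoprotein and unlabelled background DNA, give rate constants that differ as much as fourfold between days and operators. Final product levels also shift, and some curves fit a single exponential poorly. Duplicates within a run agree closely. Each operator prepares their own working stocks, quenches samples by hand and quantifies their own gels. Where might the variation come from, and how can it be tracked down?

The likeliest source is the separately prepared working stocks, especially background DNA and ribonucleoprotein (RNP). Close duplicates argue against random pipetting error, but share any bias in stocks, handling or analysis. I would check in this order:

1. Background DNA may differ in source, concentration, length or strandedness. It competes for Cas9, so it can set the rate even with RNP in excess over target. Matching the mass is not enough: sheared genomic DNA can give a much lower plateau than plasmid, even when the early rate constant is similar. Denatured DNA can also trap RNP and lower the plateau. Aliquot one double-stranded lot for everyone, and titrate it and any replacement, checking both rate and final product.

2. Active RNP may vary with guide quality, assembly and freeze-thaw history. If the nominal excess disappears, both endpoint and curve shape change. Titrate activity against a known amount of target, and standardize assembly, for example with 1.5-fold guide for 15 minutes at room temperature.

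3. Starting and stopping may differ. Use one buffer with fixed magnesium, prewarm everything, and add RNP to premixed target and background DNA. Quench into predispensed formamide with EDTA in clear excess over magnesium. Adding RNP to already quenched target should give no product.

4. Analysis may exaggerate the differences. Use unsaturated images, one background rule and product divided by total signal in the substrate and product bands. Fit the amplitude freely, since forcing 100% distorts the rate, and sample both the early rise and the plateau.

Start by having everyone quantify and fit the same existing gel images, which tests analysis without any bench work. Then have the two most discordant operators each run both sets of stocks on the same day, with and without background DNA. If the difference follows the stocks and appears only with background DNA, swap that DNA first. If it persists without it, swap RNP, then buffer, then target, since poorly annealed target also lowers the plateau. If it follows the person, watch each other's timing, mixing and temperature control.

Afterwards, include a reference reaction from shared single-use aliquots in every run. Curves that remain reproducibly biphasic may reflect real Cas9 behaviour and justify two exponentials.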